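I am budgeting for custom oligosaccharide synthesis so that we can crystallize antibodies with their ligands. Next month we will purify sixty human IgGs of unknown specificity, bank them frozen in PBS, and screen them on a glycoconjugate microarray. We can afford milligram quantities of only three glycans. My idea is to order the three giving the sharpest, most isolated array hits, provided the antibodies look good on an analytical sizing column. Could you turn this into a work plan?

Change the banking step before spending anything. An isolated hit can be created by freezing IgG in buffer alone, and a sizing column may miss the damage. You could buy a ligand that the intact antibody never binds.

At purification, limit time in acid, polish by preparative size exclusion where feasible, quantify, and retain some unfrozen protein. Then add a quarter volume of 1 M trehalose, for 0.2 M final, and adjust the concentration accordingly. The alternative, 1% serum albumin, would contaminate crystallization stocks. Freeze rapidly in single-experiment volumes and hold at −80 °C.

At screening, let the array decide which samples are sound. Carry an anti-protein IgG through the same process. Also compare it fresh, repeatedly frozen without trehalose, and held for five minutes at pH 2.5 before neutralizing. Flag every spot that stress brings up, since little is known about how these vary between arrays.

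For ordering, exclude hits confined to flagged spots or one linker, accepting that you might lose a real ligand. Favor binding shared among related glycans, and require independent confirmation with unfrozen antibody before commissioning synthesis.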